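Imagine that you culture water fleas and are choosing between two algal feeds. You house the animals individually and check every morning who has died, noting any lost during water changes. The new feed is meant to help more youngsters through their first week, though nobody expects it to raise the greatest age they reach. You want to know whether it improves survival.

Such records arise from two waves of death: vulnerable youngsters go first, and the rest die old. If feed changes only the first wave, the logrank test dilutes that signal with the second.

So choose the generalized Wilcoxon test beforehand, checking the timing in a pilot. At each death time, take one group's observed minus expected deaths, with variance V, and let w be the number at risk. Compute Z = Σw(O−E)/√(Σw²V). Show logrank too, but remember that its p-value cannot cap the benefit. For that, put a confidence interval on the Kaplan-Meier mean difference.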